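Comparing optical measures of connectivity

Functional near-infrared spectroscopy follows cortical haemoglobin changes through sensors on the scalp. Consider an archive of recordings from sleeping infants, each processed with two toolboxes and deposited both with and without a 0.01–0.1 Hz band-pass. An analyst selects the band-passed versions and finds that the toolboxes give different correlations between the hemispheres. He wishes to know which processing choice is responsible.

Comparing manuals cannot reveal a step that never ran. In the ABIDE fMRI archive, NIAK's "filtered" series equal its unfiltered series, unlike those of the other three pipelines. Optical archives need checking too.

Calculate the maximum absolute difference between each toolbox's variants, where zero means the option changed nothing. Inspect spectra for attenuation above 0.1 Hz, including loss of the heartbeat peak. Then filter both verified unfiltered sets identically and recompute each infant's gap in z = arctanh(r). The change estimates the mismatch's contribution. Test documented differences against whatever gap survives.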